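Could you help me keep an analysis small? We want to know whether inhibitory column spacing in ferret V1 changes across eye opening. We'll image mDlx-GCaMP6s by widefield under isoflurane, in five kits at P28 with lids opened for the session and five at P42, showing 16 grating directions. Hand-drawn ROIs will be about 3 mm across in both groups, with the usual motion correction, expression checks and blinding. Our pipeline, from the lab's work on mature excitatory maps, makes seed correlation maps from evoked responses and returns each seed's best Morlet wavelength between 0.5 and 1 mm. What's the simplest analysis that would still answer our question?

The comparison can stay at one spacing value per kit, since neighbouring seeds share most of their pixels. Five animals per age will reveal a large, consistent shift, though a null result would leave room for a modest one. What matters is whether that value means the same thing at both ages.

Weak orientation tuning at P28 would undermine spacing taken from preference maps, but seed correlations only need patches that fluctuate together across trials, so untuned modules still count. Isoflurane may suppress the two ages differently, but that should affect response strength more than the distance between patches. But must there be patches at P28 at all? The pipeline comes from mature excitatory maps, and immature interneurons might respond together across the field. Their correlation map would then be a plateau cut off by the ROI, leaving the wavelet only its edges to fit. It would still return a value between 0.5 and 1 mm, and similar ROIs would give similar values, so you risk a tidy age difference with no columns behind it.

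I would fill each kit's ROI with a constant correlation, or a smooth decay if the pipeline subtracts the mean, and run the identical fit. Compare real and null wavelengths, paired by kit, within each age. Compare ages only if both depart from their nulls and show repeating patches. Otherwise, report that spacing could not be established at the failing age.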